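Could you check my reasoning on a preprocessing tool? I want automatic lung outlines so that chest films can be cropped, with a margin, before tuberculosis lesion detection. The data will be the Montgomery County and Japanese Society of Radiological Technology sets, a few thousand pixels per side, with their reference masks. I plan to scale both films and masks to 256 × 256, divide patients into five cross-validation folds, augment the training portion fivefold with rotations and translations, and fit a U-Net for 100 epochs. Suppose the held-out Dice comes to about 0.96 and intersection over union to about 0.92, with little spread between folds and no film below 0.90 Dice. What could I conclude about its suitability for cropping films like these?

The lung is recorded once, at exposure, so nothing biological changes during processing. What matters is how much of it survives each transfer, from film to small image to outline to crop.

The first transfer is shrinking, which could erase boundary detail. A field roughly 35 to 40 cm across becomes 256 pixels of about 1.5 mm each. Fine lesion texture is lost and the costophrenic tips are blunted, but each lung still spans well over a hundred pixels in height. To spoil a crop, the boundary error would have to exceed the margin, typically a centimetre or two, whereas resampling contributes roughly a millimetre or two. Scoring against reduced masks hides only that small error. The lost texture is also recoverable, provided the crop is taken from the original film.

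Next the lung is rotated, shifted and outlined. Because patients are divided first and only training films are augmented, no held-out lung has been seen in another pose. A good average could still conceal a diseased lung whose opaque apex was mistaken for chest wall. However, Montgomery includes tuberculous films, and the minimum Dice of 0.90 argues against gross failures. Smaller local omissions remain possible, but a padded box around both lungs should absorb most of them, while also retaining the retrocardiac region that reference masks usually omit.

The results would therefore support the conclusion that the tool is suitable for cropping films like these. Dice of 0.96 and intersection over union of 0.92 are mutually consistent, and the stable folds and good worst case indicate dependable localisation. The predicted outline should be mapped back to the original dimensions, enclosed in a box with roughly a 2 cm margin, and used to crop the full-resolution film for lesion detection.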